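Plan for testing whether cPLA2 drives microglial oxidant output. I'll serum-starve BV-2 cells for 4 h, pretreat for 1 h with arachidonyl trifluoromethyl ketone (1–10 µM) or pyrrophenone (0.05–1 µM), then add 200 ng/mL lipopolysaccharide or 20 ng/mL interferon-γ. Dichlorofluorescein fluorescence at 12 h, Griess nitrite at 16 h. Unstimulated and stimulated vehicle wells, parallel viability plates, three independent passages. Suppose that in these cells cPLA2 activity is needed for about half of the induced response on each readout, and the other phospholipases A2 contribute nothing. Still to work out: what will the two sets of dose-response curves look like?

Both inhibitors should lower induced dichlorofluorescein fluorescence and nitrite with dose, for either stimulus, approaching about half of the stimulated vehicle response after subtracting the unstimulated baseline. Pyrrophenone should act at submicromolar concentrations and the trifluoromethyl ketone at several micromolar, perhaps only nearing its plateau at 10 µM.

Could other targets produce that fall instead? The ketone also inhibits calcium-independent PLA2, but that enzyme contributes nothing here. Either drug could have other effects at its top dose, which might push that point below half. To mimic the whole result, though, two chemically unrelated compounds would have to suppress both readouts to the same level, each within its own range for cPLA2 inhibition. That is unlikely, particularly at the lower pyrrophenone doses, and the viability plates will reveal any fall due to cell loss.

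The straightforward reading holds. I expect two sets of declining curves approaching roughly 50% of the induced response, with pyrrophenone's lying about tenfold or more to the left.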